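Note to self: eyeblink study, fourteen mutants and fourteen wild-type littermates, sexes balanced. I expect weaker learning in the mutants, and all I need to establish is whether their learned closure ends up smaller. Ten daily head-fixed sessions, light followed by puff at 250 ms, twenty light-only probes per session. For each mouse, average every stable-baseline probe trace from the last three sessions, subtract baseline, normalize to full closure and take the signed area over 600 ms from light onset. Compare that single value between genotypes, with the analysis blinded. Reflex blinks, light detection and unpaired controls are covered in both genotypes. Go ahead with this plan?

The measurement comes from light-only probes, so the 600 ms window can run past the usual puff time without picking up a reflex to the puff. That length is useful because a mutant whose closure peaks somewhat late will still get credit for it, whereas a reading at 250 ms could mistake a delay for a smaller response. Averaging every stable-baseline probe also avoids a response threshold, which would discard the weakest trials and flatter the poorer learners.

Area does combine how often, how far and how long the eyelid closes. A lower value could reflect any of these, which would matter for a claim about timing or mechanism. The stated aim, though, is to establish whether there is less learned closure overall, and each of them is a legitimate part of that. Keeping the sign lets fluctuations around baseline cancel instead of accumulating as false closure, and normalizing to full closure handles differences in eye size and camera position.

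The main alternative explanations are that the mutants see the light poorly, cannot blink normally, or respond differently to the light without any association. The detection, reflex and unpaired controls address these in both genotypes. The mutants might also be slow learners that would eventually catch up, but that leaves intact a comparison of where they end up after ten equal sessions. Up to sixty probes per mouse should give a reasonably steady estimate, and one value per animal keeps the sample size honest. Fourteen per group could miss a subtle deficit, which is an ordinary limit on precision, while littermates, balanced sexes and blinding guard against the likely biases.

The endpoint matches the question, and the controls support its interpretation. Go ahead with the plan as written.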